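An error bar reflects only what was allowed to vary. If every repeat shares one influential circumstance, the answer can move far outside that bar when the circumstance changes.

Ecologists infer how plankton feed by assigning seawater RNA to species through a reference database. An apparent seasonal switch in diet can vanish with another database, probably because genes missing from the reference look silent. Resampling the reads cannot reveal this, since every resample uses the same reference.

Evolutionary biologists likewise test for weak gene flow using one sequence per species. Several small sets of species may agree decisively, yet adding species can overturn the verdict, possibly because sequences blend parental copies and population sizes are poorly estimated. In both fields, agreement under narrow conditions passes for certainty.

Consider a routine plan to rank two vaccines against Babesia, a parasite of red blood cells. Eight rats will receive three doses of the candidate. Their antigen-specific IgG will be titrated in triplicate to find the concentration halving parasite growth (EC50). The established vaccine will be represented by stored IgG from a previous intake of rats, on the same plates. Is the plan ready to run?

The intake of rats corresponds to the database or species set, and extra wells or animals correspond to repeats within it. With one intake per vaccine, the interval omits variation between intakes, and either vaccine could win undeservedly. Sparse evidence from rabbits shows identical vaccination giving EC50s two- to threefold apart between cohorts. The cause is unknown, and the same behavior in rats is only a suspicion.

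The plan needs revising. Unlike a database, a cohort cannot be swapped at the computer, and reassaying its IgG preserves any peculiarity. Randomize one intake among candidate, established vaccine and negative control, with the same interval from last dose to bleed. Calculate the EC50 ratio from these concurrent groups. Run the stored samples separately, comparing them first with their original values to detect drift or damage and then, if they are stable, with the fresh comparator to detect a cohort or lot effect.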